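A neuroscientist would naturally assume that a rapid brightening of a calcium indicator means that neurons have fired. Through a running mouse's cleared skull, however, even a calcium-insensitive protein can brighten. Blood absorbs light along the way, and constricting vessels possibly let more through.

Someone studying adrenal cells might likewise trust that dividing a calcium response by resting brightness cancels differences in labelling. Yet faintly labelled cells can give much smaller ratios with normal timing, probably because most of their resting light is their own.

Both interpretations risk assigning to the indicator something contributed by the specimen.

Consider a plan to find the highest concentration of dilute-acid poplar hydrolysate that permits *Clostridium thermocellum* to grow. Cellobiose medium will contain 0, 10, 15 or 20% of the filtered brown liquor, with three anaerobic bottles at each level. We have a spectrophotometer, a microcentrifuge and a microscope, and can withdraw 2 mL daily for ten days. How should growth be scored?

Any optical score will pass through material that affects the light, and the amount varies between treatments. Such interference matters most where the true signal is weakest. The liquor, like blood, is an absorber that can change during recording. The most inhibited cultures, like the dim adrenal cells, offer the least signal against the most background. If their colour fades, the tolerance limit will be set too low.

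It is a particular fact about this organism that both wild-type and tolerant strains can lighten poplar hydrolysate, even producing negative OD600 against co-incubated sterile medium. A flat trace can thus conceal growth. Give every sample its own blank, beginning at inoculation. Read it mixed against water, centrifuge, and promptly read the supernatant at the same dilution and path length. Score growth when the difference increases beyond replicate noise. Count cells in flat or borderline bottles, and state the limit as applying to ten days.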